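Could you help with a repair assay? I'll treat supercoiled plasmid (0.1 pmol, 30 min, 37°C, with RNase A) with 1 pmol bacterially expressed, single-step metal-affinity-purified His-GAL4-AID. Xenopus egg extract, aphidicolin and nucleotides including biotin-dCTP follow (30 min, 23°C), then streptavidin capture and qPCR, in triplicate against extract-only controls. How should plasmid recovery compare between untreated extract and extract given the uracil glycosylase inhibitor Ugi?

Recovery should be clearly lower with Ugi. Untreated extract should give enrichment above the extract-only control, and Ugi should bring that down towards background, though not necessarily all the way.

AID converts cytosine to uracil in the transiently single-stranded regions of supercoiled DNA. The extract's uracil glycosylase, UNG, removes the uracil, AP endonuclease cuts the backbone, and polymerase β, which is resistant to aphidicolin, inserts biotin-dCTP. That makes the plasmid capturable. Ugi blocks UNG at the first step, so fewer plasmids acquire biotin. It doesn't inhibit glycosylases such as SMUG1 or TDG, which can support some remaining repair.

A single metal-affinity step could leave some bacterial nuclease in the protein, and nicks could also be labelled in the extract. However, both arms receive the same treated plasmid, and labelling at a nick doesn't require UNG. Nicking would therefore raise the floor in both arms. To hide the difference, it would have to be heavy enough to dominate the labelling, and nothing you describe suggests that. It would matter if you wanted to assign the Ugi-resistant remainder to a particular pathway, but it cannot create the Ugi-sensitive signal you are asking about.

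Split one AID reaction between the two extracts, give Ugi a few minutes to bind before adding the DNA, and express recovery relative to input and the extract-only control. The drop with Ugi is your measure of UNG-dependent repair.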